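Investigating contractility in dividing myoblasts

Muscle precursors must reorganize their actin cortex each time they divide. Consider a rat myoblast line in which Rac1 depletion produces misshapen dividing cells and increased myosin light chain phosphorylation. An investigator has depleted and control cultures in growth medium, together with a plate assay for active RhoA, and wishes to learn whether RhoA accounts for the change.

A bulk assay reports a population mean. If activity rises k-fold in a fraction f of cells and is otherwise equal, the measured ratio is approximately 1 + f(k − 1). A tripling in one cell out of twenty thus adds only a tenth to the signal. Because Rac1 loss can increase RhoA selectively before mitosis, growing cultures may appear normal.

The remedy is to enlarge f. Each line is enriched in G2 with RO-3306, typically starting at 9 µM for 16–20 hours, and assayed beside asynchronous cells and cells held at G1/S by double thymidine. Density and serum are matched, and DNA content confirms similar enrichment. Lysis takes place as the arrest ends, since the lines may proceed at different rates afterward. Nocodazole is unsuitable because it collects cells already in mitosis. Depleted and control samples are compared within each condition, at equal protein, in at least three independent experiments.

Whether myoblasts share the G2 pattern is uncertain, and this comparison tests it. Restored rounding with Y-27632 in unsynchronized cultures would support causation. Differentiated myotubes do not divide and need no synchronization.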